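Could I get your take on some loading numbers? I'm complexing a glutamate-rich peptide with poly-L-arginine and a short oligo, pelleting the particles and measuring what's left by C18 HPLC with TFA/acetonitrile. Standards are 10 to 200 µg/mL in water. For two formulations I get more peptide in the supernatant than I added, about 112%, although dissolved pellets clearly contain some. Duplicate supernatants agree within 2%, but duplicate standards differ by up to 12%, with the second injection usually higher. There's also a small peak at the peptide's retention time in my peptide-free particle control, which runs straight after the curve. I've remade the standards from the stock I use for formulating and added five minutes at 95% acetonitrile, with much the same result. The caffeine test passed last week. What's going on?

Your standards are probably reading low because they lack polyarginine. Alone, an acidic peptide can stick in the HPLC, perhaps to steel, and elute with the next injection, even after strong acetonitrile washes. Leftover polyarginine likely carries it through in your supernatants, possibly by ion pairing, and strips off old deposits in your control.

To check, run the particle control before any peptide, then the top standard, two water blanks and the control again. A peak that fades in water and rebounds in the control points to stripping. Steady fading suggests ordinary carryover, so check the needle wash and rotor seal.

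I'd spike every standard and supernatant equally with polyarginine, after removing the particles so binding can't shift. Try 75 µg/mL, though your pair may need more. Check that vials stay clear, the peaks separate, more polyarginine doesn't raise the area, and a polyarginine blank after the top standard is clean. If vials cloud, acidify before spiking.

Failing that, make standards in peptide-free particle supernatant, then treat standards and samples alike with 0.5 M NaCl in 20 mM phosphate, pH 7, to break up complexes. Flush the salt out afterwards. Use 20 mM ammonium bicarbonate in 10% acetonitrile as the needle wash. If duplicates still disagree, try a metal-free column and PEEK tubing.

Loss to vials is the other candidate, so compare a low standard in glass and low-bind polypropylene, and use whichever reads higher.

Don't report the current loadings, which are probably too low. Rerun with a particle-free sample of your input in the same diluent, and look for supernatant plus pellet to total 90 to 110%. If loading is low, the dissolved pellet, with its own matched standards, is the better measure.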